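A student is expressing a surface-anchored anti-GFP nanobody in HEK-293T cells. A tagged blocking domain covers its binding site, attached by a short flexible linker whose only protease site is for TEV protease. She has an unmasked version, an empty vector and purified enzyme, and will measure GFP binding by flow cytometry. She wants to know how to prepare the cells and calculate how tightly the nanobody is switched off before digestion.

Use ordinary HEK-293T cells without inhibitor, and compare binding before and after TEV digestion. This follows from how the signal arises.

Let B be the mock signal and U the unmasked signal at equal expression. Suppose the host cuts a fraction f of the linkers, while intact molecules retain a fraction m of full binding. The undigested signal is then

S = B + (U − B)[f + (1 − f)m].

Rearranging gives

leak = (S − B)/(U − B) = f + (1 − f)m.

With a linker broadly cleavable by matrix metalloproteinases, f can approach one, because HEK-293T expresses MMP-2, -11, -15, -16 and -17. Even an excellent mask then looks poor. Marimastat only partly lowers f, so complete masking calls for deleting all five genes. Support for that remedy is narrow and laboratories report mixed results, so it needs checking against a linker the host cannot cut.

This student's linker already meets that description. Its only site is for TEV protease, which the cells lack. Thus f is effectively zero, leak equals m, and neither knockouts nor marimastat would help.

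1. Transfect the masked construct, unmasked construct and empty vector into separate wells at about 70% confluence.
2. Change to Opti-MEM at 24 hours and harvest at 48 hours.
3. Divide each sample, incubating half with TEV protease and half with buffer.
4. Measure GFP binding and normalize to surface expression, using an epitope that remains after cleavage.
5. Calculate leak from the buffer samples, and confirm that digestion restores roughly the unmasked signal.
6. Run a western blot for the mask's tag and the retained epitope. Tag loss and a lower band should appear only after digestion, confirming that f is negligible.

If the intact protein binds too much GFP, improve the blocking domain.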